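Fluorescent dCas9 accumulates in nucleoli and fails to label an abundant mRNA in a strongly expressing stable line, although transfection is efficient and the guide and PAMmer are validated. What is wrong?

Most likely you have too much dCas9 for the available guide. Unloaded dCas9 binds RNA nonspecifically and collects in nucleoli, while the excess fluorescence hides any correctly bound protein. Even with efficient transfection, a single U6 cassette can make too little guide to label an abundant mRNA in a strongly expressing line.

These are the causes I would consider, in order.

1. Too little guide accumulates in this line. Put three to six complete cassettes on one plasmid, each with its own U6 promoter, your validated spacer, scaffold and terminator. Join them by Gibson assembly with unique linkers, use a recombination-deficient strain and confirm the cassette number, since repeats can be lost. Meanwhile, try two- to fourfold more guide plasmid, or a stabilised synthetic guide, and allow 24 to 48 hours for loading. If your scaffold still has the run of Ts that can terminate U6 transcription, switch to an optimised version, though that alone may not be enough.
2. The protein is in excess. Extra cassettes can work in your existing line, but less dCas9 gives less background. Sort the dimmest 10 to 20% of positive cells, or rebuild the line with a weak or inducible promoter. Aim for visible nuclei and a dark cytoplasm without guide.
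3. The components are not available together. The PAMmer may be trapped in endosomes or lost before the guide accumulates. Deliver it a day after the guide plasmid, and image about 6 and 24 hours later. A fluorescent version will show whether it reaches the nucleus.
4. Binding is occurring, but the readout misses it. One fluorescent protein per transcript generally gives a shift towards the cytoplasm rather than distinct spots. Measure the cytoplasmic to nuclear ratio, and use multiple guides or a multimerised tag if you need single molecules.

The best cassette number depends on your cells, so compare one, three and six against copy-matched non-targeting guides, all with PAMmer. Include a transfection marker and group cells by total dCas9 brightness. Targeting-specific redistribution only in dim cells confirms excess protein. Improvement with more cassettes indicates limited loading. If nucleoli clear but the two guides look alike, check PAMmer delivery and confirm the transcript by smFISH.

Avoid choosing fields by eye, because the brightest cells are the least likely to work.

If dim cells fail even with extra cassettes, electroporate preassembled fluorescent dCas9 and guide with the PAMmer, or move to dCas13 or MS2 tagging.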